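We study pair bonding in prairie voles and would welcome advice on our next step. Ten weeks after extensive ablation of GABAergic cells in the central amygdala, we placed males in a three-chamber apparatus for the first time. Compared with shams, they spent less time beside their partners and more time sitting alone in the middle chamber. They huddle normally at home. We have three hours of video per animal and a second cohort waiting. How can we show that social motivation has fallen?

First establish what the brain is doing while a vole sits alone. Comparable ablations can make male mice epileptic within two months, and new surroundings seem to bring on seizures. An animal that is seizing or recovering loses contact time whatever its motivation, yet may huddle normally at home. This is an extrapolation from limited mouse evidence, so your voles need their own check.

Screen the existing footage under coded identities for nodding, clonus and loss of posture, and review colony deaths. Because subtle events escape the camera, equip the second cohort, shams included, with EEG telemetry synchronized to video. Record several baseline days, the move into the apparatus and all three hours.

Judge each solitary bout against baseline and sham activity, watching for spiking or large bursts followed by a flat trace. Count the affected animals, then express partner contact as a share of both total time and time outside seizures and EEG recovery.

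A persistent deficit could still stem from chronic epilepsy. Acute reversible inhibition, also monitored by EEG, would test social motivation more directly.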